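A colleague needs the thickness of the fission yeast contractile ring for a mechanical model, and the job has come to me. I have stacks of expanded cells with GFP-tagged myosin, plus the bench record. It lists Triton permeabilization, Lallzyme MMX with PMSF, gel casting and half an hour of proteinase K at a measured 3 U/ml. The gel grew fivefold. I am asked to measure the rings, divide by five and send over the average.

I should check the cells' own expansion first, and plan to remake the samples without PMSF. With so little proteinase K, the protease contaminating Lallzyme apparently helps break up the fixed cytoplasm. Once it is inhibited, a gel can grow fivefold around cells that reach only half that, or never swell. Dividing by five would give the model falsely thin rings, and no single factor repairs distorted ones.

For the repeat, I will use uninhibited Lallzyme and keep the same calibrated proteinase K digestion. The PMSF was presumably there for the GFP, which I can protect by dropping the early Triton step. Detergent costs fluorescence and may give the protease easier access. I will also cast with 0.05% fresh glutathione to limit radical damage.

Support for the inhibitor effect is only qualitative, so I will compare old and new cells against unexpanded ones. Once cell width and nuclear diameter both scale by about five, I will divide ring thickness by the measured factor and pass that on.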